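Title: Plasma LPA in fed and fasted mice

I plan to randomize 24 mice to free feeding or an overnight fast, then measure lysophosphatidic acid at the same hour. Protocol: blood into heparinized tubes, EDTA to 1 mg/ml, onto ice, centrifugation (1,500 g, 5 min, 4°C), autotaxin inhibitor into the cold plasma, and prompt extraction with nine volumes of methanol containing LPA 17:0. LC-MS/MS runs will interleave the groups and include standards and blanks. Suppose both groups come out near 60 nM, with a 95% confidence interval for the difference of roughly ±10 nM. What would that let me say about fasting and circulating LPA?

A single five-minute spin at 1,500 g leaves some platelets in the plasma, and activated platelets promote LPA formation. To hide a fasting effect, they would have to generate enough LPA after collection to swamp or offset it. However, most platelet-associated LPA production depends on autotaxin cleaving lysophospholipid precursors. Here, EDTA restrains both platelet activation and this metal-dependent enzyme, ice slows both further, and the inhibitor and prompt methanol extraction leave little opportunity for conversion. A reading of 60 nM also fits well-handled plasma, whereas clotting can drive LPA to roughly micromolar levels. Any small remaining contribution should be similar in both groups and largely cancel from the difference.

You could therefore conclude that an overnight fast produced no substantial change in plasma LPA in these mice at that hour. With the interval centered near zero, your data argue against a mean rise or fall greater than about 10 nM, or roughly 17% of the fed concentration, while remaining compatible with smaller shifts. Report both means, the interval and the LPA species included in the total.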